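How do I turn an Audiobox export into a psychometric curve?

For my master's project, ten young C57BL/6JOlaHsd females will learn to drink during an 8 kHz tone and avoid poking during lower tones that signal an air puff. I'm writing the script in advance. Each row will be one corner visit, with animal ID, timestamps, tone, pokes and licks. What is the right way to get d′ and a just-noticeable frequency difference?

Use d′ = qnorm(H) − qnorm(F), where H and F are the no-poke rates for the punished and safe tones. Plot it against frequency difference and read off your criterion crossing.

The big decision is which rows go in. Lots of visits are extremely short and pokeless, and many probably aren't tries for water. Using every row gives more false alarms, a lower curve and a larger threshold than dropping short visits.

Have your script calculate durations and plot those from before conditioning. If you see a clear spike of short pokeless visits, take its position as the cutoff before running d′. Make a second table keeping only rows with duration > cutoff, whatever the tone or poke count. Loop over nearby cutoffs too.

Also output each mouse's short pokeless share at baseline and by tone and difficulty. Flat shares favour filtering. Growth on punished tones suggests you're dropping true hits, and growth on the safe tone suggests you're dropping true false alarms, so filtered doesn't necessarily mean more accurate.

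Put both curves and thresholds in your thesis, with the share dropped per tone.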